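Dear colleague,

A response that reaches its limit early says little about the strength behind it. Deplete the receptor US28 until a blot can't detect it, and cells may still signal strongly, probably because a trace of receptor almost fills the downstream pathway's capacity.

Similarly, worms with badly impaired transmitter release can show muscle calcium peaks of normal height, probably through more excitable muscle. Only continued stimulation reveals how soon they tire. Both measurements flatter a damaged system.

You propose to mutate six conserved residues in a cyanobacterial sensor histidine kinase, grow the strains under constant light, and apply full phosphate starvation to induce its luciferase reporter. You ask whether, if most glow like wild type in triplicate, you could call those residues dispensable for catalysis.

You too would be reading a remote output, driven hard, where ample and barely adequate activity can look alike. Your kinase stands where the receptor or nerve stood, and the glow is their flattering signal. I suspect, though I can't know for this organism, that you would clear residues that matter.

Sensor kinases can retain full reporter control after severe losses, so make that call from autophosphorylation. No immunoblot or added replicate can make it for you. Purify the normal-looking mutants, wild type and a control without the phosphoaccepting histidine. Give equal amounts [γ-32P]ATP, and compare slopes before labelling levels off, three times over. Until then, write "sufficient for reporter control; kinase contribution undetermined".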